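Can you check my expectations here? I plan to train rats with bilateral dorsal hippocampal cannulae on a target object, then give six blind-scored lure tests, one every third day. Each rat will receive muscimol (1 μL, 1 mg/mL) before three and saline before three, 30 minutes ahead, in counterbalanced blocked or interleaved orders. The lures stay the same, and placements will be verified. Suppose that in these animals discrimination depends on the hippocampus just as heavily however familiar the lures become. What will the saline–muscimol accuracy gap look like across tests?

With hippocampal dependence held constant, the gap could still change if the inactivation weakened, so tolerance is the first thing I'd consider. GABA-A receptors can adapt to sustained agonist exposure, but each rat gets only three doses, each acting for hours, with at least three days between them. Your dose is also substantial, at roughly 9 mM in the infusate. Sensitivity would have to fall a long way, and stay down between sessions, for that to stop silencing tissue near the cannulae. That is unlikely on this schedule.

Six infusions could also cause enough damage to lower saline performance or alter drug spread. Some gliosis around the tips is likely, but closing the gap would take a substantial lesion or blocked delivery. Six slow infusions should not ordinarily do that, and your histology would reveal major damage.

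Practice may raise accuracy as the lures become familiar, which could distort the comparison in a rat given all its muscimol first or last. Counterbalancing handles this at the group level, and under your assumption familiarity provides no alternative route around the inactivated hippocampus.

You should therefore expect a persistent, roughly constant saline advantage across all six tests, in both blocked and interleaved orders. Both curves may rise with practice, and the gap in percentage points may shift somewhat near chance or ceiling, but the third muscimol infusion should impair discrimination about as much as the first.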